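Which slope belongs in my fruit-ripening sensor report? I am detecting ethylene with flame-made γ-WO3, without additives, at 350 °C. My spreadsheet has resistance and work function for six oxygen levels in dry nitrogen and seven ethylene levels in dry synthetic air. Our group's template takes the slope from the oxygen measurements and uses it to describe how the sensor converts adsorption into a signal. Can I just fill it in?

Plot the oxygen data before trusting that template. Your type of WO3 can give a non-monotonic resistance–work function curve, which has no meaningful single slope. Dipoles from molecular oxygen are a tentative explanation, and the behavior is sparsely documented. Unless both quantities climb reversibly with oxygen and ln R follows φ linearly, show those points without a line.

Your ethylene series may nevertheless be straight because oxygen stays fixed. If so, report its own m from ln(R/R_air) = Δφ/(mkT), where kT is 54 meV. Values around one suggest depletion-controlled conduction without establishing constant electron affinity.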